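Why would heart tissue that still releases cells stop giving a useful harvest? In serum-free culture, the enzyme that collects the cells probably also removes the dish's adhesive coating. Newcomers find nothing to grip, and the tissue looks exhausted.

Or take a small RNA that clings loosely to ribosomes. Break the cells, spin the extract through sucrose, and it can fall away, appearing free beside excellent ribosome peaks. In both cases, handling seems to remove something vulnerable, and biology gets the blame.

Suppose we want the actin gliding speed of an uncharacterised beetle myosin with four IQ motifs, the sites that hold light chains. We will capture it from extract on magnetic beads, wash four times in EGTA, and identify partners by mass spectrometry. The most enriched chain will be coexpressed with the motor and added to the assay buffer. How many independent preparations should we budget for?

Notice that every preparation inherits a recipe based on what survives a separation. Separations favour partners that let go slowly, so the others are undercounted. Our washes correspond to the enzyme and the gradient, and a loose light chain to the coating and the RNA. If we omit that chain, ten preparations could agree beautifully on a speed that is too low.

For the beetle this is only a suspicion. But with myosin-19, an EGTA pulldown reveals the tightly bound regulatory light chain and can miss calmodulin, probably through washout, although calmodulin appears to fill two of the working motor's three sites in EGTA.

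So budget a pilot first. Run pulldowns in 1 mM EGTA and in 1 mM calcium, against bait lacking the motifs. Whatever they show, titrate calmodulin from 0 to 10 µM into calcium-free gliding assays. Test the enriched chain alone and alongside it, since an excess can slow a motor. If calmodulin raises the speed, keep it saturating, and calculate your replicates from the variation under those conditions.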